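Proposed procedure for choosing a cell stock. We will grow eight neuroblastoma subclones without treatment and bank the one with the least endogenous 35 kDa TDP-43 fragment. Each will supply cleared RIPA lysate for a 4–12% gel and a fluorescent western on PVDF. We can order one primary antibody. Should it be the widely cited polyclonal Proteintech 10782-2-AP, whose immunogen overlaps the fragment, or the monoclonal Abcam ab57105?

Comments. This selection rewards a low signal from a variant of the usual target. Whenever a detector is poor at a variant, failure to see it passes for scarcity. Oceanographers meet this when counting a diatom's symbionts by their orange glow: some glow red, for unknown reasons, and their hosts are scored as empty.

Your variant is the fragment. All eight clones could look free of it beneath convincing full-length bands, and you would bank one arbitrarily.

Order ab57105. The choice rests on experience, since nothing in the product descriptions predicts it. The polyclonal can miss basal fragment despite the overlap, enough to conceal the drop of over half that GSK3 inhibition can cause. The reason is unknown and other labs report mixed results, so test your vial before ranking clones.

1. Probe parental lysate at 1:1,000 overnight at 4°C, followed by near-infrared anti-mouse secondary.
2. Look for the fragment in a long exposure, checking for spill from the 43 kDa band.
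3. Include a TDP-43 knockdown lane, in which a genuine fragment should weaken.
4. Rank clones by fragment over loading control, using unsaturated data from independent cultures.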